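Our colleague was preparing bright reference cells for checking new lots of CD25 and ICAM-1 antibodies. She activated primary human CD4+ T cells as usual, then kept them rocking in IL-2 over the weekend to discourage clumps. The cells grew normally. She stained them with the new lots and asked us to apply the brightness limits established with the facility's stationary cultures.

Activated CD4+ cells can carry less surface CD25 and ICAM-1 after days of gentle agitation, even when supplied with IL-2. Good antibodies could therefore fail these limits, and normal growth offers no reassurance. She should divide one activated batch between matching rocked and stationary plates, stain both with the old lots after 48 hours, and calculate log2(rocked/stationary intensity), expecting negative values. Percent positive can miss the dimming. Reports are inconsistent, so this also checks whether her cultures are affected. She can then compare old and new lots on cells from a single culture.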